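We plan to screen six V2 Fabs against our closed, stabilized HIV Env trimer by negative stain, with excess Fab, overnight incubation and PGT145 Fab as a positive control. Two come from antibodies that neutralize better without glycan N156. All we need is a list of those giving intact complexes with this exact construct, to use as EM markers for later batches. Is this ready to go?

You're reading each antibody through one site on a tightly packed target, so a blank could mean that the site is obscured. Brain histologists meet this when fixed astrocytes stain weakly for GFP that they do contain, probably through masking.

It may well happen with those two Fabs. Antibodies of that sort can need an occluded-open trimer, probably because closed neighbours block V2, and may show up only on free protomers. That would mislead someone asking whether they can bind any assembled Env, or whether they destroy it.

But you want markers for this exact construct. A Fab that can't reach its epitope there is no use to you, whatever it might do on an N156Q trimer, so masking can't make your list wrong. Run the screen as planned and keep the Fabs that give intact, decorated trimers.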